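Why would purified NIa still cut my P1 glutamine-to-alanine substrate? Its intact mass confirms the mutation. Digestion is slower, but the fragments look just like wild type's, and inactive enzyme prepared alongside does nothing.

Check P5. If it's valine and your NIa prefers valine at P4, as the plum pox and turnip mosaic enzymes do, the cut has probably moved one residue upstream. That valine becomes P4 and your new alanine a good P1', which can compensate for a poor P1. Otherwise, suspect slow cleavage at the original bond, given plenty of enzyme and time, or a second site nearby. All would look identical on a gel. Your inactive control makes a contaminating protease unlikely.

To tell them apart, run intact LC-MS on both digests. The upstream shift makes the mutant's C-terminal fragment 71 Da heavier and its N-terminal fragment 128 Da lighter. If the same bond is cut, the C-terminal fragments will match and the mutant's N-terminal fragment will be 57 Da lighter. Five cycles of Edman sequencing on the C-terminal fragment are a good fallback.

For the upstream shift, change both P2 and P1 to alanine, check you haven't created another site, and retest.

For cleavage at the original bond, try enzyme-to-substrate molar ratios of 1:20, 1:100 and 1:500, sampling from ten minutes to four hours. Choose the mildest condition that cuts most of the wild type, and stop gel samples in hot SDS buffer. For full resistance, try adding proline at P1', or disrupt another recognition position, such as the P3 tyrosine for TEV protease.

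For a second site, mutate its P1 too. Check for a nearby glutamine or glutamate, including in any linker.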